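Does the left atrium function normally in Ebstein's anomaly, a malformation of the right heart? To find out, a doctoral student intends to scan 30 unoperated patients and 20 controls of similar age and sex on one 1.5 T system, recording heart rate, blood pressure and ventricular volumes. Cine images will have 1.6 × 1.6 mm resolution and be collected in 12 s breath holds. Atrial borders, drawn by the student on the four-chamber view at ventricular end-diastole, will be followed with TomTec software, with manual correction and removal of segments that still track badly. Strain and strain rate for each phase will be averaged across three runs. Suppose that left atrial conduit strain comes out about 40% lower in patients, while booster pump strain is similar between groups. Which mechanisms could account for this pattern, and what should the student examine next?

Analyst error cancels between groups only if it affects both alike, and Ebstein anatomy is recognisable on sight. Border placement and manual corrections could therefore differ systematically, which averaging three runs would not remove. However, observer variation of very roughly 10–15% is well short of 40%, and a general tracing bias should also shift booster strain.

The enlarged right heart can also distort the four-chamber plane and cause more septal segments to be discarded in patients. This could alter the size of the deficit, but is unlikely to produce such a large loss confined to one phase.

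The likeliest reading is reduced passive emptying with preserved atrial contraction. Conduit strain depends strongly on left ventricular relaxation and preload. Tricuspid regurgitation and low right ventricular output underfill the left heart, while leftward septal displacement and pericardial constraint impede early filling. Faster heart rates or atrial stiffening could contribute. The student should next relate conduit strain and early diastolic strain rate to left ventricular volumes, early filling rate, septal displacement, regurgitant fraction and right heart size, accounting for heart rate and any atrial shunt. Reservoir strain should also be lower, and comparing the same segments in both groups would check the exclusions.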